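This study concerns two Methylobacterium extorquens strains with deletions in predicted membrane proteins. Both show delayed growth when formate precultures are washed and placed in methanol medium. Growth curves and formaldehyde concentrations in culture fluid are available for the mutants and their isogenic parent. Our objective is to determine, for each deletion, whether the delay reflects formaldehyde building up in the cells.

The customary analysis would regress lag time on external formaldehyde. However, overflow and excessive leakage can both produce a strong relationship, and leaking cells can release severalfold more while keeping normal pools and viability.

Our primary outcomes will therefore be internal formaldehyde and colony counts. Cultures will begin near OD600 0.2 to provide measurable pellets, with lanthanides held constant. At intervals of two to three hours, we will pellet 5 mL, reserve all supernatant, and bead-beat the cells in a recorded buffer volume. Clarified lysates will undergo triplicate Purpald assays at 550 nm. We will calculate internal concentration as lysate concentration × buffer volume ÷ (cell number × mean cell volume), checking spike recovery and medium carryover.

Each mutant will be compared with the parent's full time course, including its transient spike. Internal excess with declining counts will be classed as consistent with toxicity. Normal pools and stable counts with elevated external formaldehyde and formate will suggest carbon loss. These patterns rest on few mutants, so we will neither impose fixed cutoffs nor claim causation.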